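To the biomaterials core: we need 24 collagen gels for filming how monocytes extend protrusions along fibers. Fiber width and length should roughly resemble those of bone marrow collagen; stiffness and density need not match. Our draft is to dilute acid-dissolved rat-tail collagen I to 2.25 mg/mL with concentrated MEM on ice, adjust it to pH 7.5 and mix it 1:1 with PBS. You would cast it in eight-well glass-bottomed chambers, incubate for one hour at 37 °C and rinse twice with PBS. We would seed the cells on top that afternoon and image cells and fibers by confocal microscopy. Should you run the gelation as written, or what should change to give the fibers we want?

Warming neutralized rat-tail collagen to 37 °C is a recipe for quickly making a uniform, cell-compatible mesh. It works because acid-extracted collagen keeps its telopeptides and nucleates readily, giving many fine, fairly short fibers. That would be a poor imitation of the thick bundles in dermis or tumor stroma, so I need to consider where marrow falls. Normal marrow has a delicate reticular network, with coarse bundles mainly near bone and vessels or in fibrosis. A fine mesh is therefore a reasonable target. Marrow reticulin is rich in collagen III, but the request concerns dimensions only.

Temperature is the setting I would be most tempted to change. Cooler gelation slows nucleation and gives longer, thicker bundles, which are easier to film. However, nothing here calls for coarse fibers, and I could easily move away from marrow widths. Length is less certain, since it is hard to define in a branching network, but segments of several micrometers or more give a monocyte protrusion a useful track.

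The PBS step leaves about 1.1 mg/mL collagen. That is soft, but it should gel within an hour, and stiffness and density need not match. The dilution also opens the mesh, helping to separate fibers optically. At pH 7.5 and roughly physiological salt, I expect ordinary fibril assembly, and mixing on ice limits premature gelation across three chamber slides.

Could the format defeat the imaging? Cells on top must lie within the objective's working distance, but that is routine for this kind of casting. Confocal imaging will broaden the finest fibers while still showing their paths, and neither two rinses nor a few hours' wait should appreciably change their dimensions.

Run the gelation as written for all 24 gels, including the hour at 37 °C. I am confident it will produce fine fibers suitable for filming protrusions, and moderately confident that their width and length will roughly resemble those in normal marrow.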